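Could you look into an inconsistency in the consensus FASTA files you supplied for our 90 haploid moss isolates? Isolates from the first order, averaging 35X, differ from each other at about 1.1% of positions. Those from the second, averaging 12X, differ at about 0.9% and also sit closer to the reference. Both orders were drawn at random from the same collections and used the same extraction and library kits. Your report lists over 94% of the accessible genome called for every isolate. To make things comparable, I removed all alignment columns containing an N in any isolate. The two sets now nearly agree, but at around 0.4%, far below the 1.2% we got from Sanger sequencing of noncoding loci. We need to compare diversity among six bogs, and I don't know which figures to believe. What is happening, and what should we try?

The likeliest cause is that divergent reads map less well and our consensus filtering demands more evidence for a variant than for a reference base. At 12X, more true variants would fail and become N, pulling those isolates towards the reference. Removing every column with an N then preferentially discards variable sites, since one failure among 90 isolates is enough. The sets would then agree at 0.4% because both have lost most of their variation, and a 94% call rate can easily hide the problem.

The 1.1% is probably closest, though perhaps slightly low. It fits your Sanger figure, as noncoding loci tend to be more diverse. Don't use the 0.9% or 0.4%.

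Go back to the original FASTAs and plot each isolate's distance to the reference against its mean depth, marking bogs so ancestry isn't mistaken for a depth effect. Keep isolates above the depth where the curve levels off, probably most of the first order. Then calculate diversity per bog as total pairwise differences divided by total pairwise comparable sites, dropping missing positions separately for each pair.

Tabulate order against bog too, since any bog with more 12X isolates will currently look less diverse. If a bog has too few deep isolates, report the diversity of its shallow ones relative to isolates of similar depth from one well-sampled bog, over the same regions.

To confirm the cause, we can downsample about ten 35X isolates to 12X, rerun the pipeline, and see what happens to their known variants:

- If they become N more often than reference sites do, mapping or filtering is asymmetric, and we should check that both kinds of call follow the same rules.
- If they become reference bases, they are being miscalled or filled from the reference and need masking instead. This could contribute, but wouldn't alone explain the drop to 0.4%.
- If they hold up, we should compare the software versions and settings used for the two orders.

Pooling both orders needs the alignments, because the FASTAs have lost the evidence. We would call all 90 jointly as haploids, retaining invariant sites. I'd start by requiring at least four reads and 90% agreement for any base, masking repeats and sites above twice each isolate's mean depth, and avoiding minor allele frequency filters.

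The two orders should converge near 1.1%, without the deep isolates losing diversity. If they don't, use genotype likelihoods in ANGSD with haploid settings, or downsample everything to equal depth for a fair, if low, comparison.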